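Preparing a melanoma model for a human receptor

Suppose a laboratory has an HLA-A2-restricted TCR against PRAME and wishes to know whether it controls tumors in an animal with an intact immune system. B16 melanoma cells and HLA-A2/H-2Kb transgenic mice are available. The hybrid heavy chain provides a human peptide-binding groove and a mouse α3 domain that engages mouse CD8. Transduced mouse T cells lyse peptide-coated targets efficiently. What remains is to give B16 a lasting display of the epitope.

The customary solution is a single-chain trimer with host-matched β2m and either Y84A or a disulfide trap, but with mouse β2m and this hybrid chain, both versions can go wholly unrecognized. Supplying full-length antigen instead is also unreliable, possibly because mouse cells process or load the epitope poorly.

The preferred starting construct has three defining features: human β2m, native tyrosine 84 and the H74L substitution, numbered on the mature heavy chain. From the N-terminus, it comprises the human β2m leader, the epitope, a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored hybrid chain. The three features have not been assessed separately, so H74L may be dispensable. Support is narrow, and every new epitope needs validation.

Staining for human β2m establishes surface expression. Recognition is established by killing and cytokine release relative to an irrelevant-epitope trimer, with pulsed targets confirming T-cell function. A barely binding TCR helps expose responses driven by excessive antigen density. Finally, engineered and parental tumors are grown in the transgenic strain to check for rejection.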